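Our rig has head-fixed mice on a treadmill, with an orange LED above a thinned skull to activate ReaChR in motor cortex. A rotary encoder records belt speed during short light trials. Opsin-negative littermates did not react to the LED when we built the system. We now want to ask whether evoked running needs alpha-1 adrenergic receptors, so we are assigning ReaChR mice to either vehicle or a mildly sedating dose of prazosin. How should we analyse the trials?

First add opsin-negative littermates to both arms, with identical LED trials. Prazosin could change how mice react to a visible flash, which your earlier undrugged check cannot reveal, and that reaction would resemble drug-resistant running. Evidence for this is sparse and comes from another drug and apparatus, so measure it on your treadmill.

Average light-on minus pre-light speed for each mouse. Within the prazosin arm, subtract the littermates' mean from the ReaChR mean. Conclude that evoked running persists only if the confidence interval lies above zero, and compare with the vehicle arm's difference to assess attenuation.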